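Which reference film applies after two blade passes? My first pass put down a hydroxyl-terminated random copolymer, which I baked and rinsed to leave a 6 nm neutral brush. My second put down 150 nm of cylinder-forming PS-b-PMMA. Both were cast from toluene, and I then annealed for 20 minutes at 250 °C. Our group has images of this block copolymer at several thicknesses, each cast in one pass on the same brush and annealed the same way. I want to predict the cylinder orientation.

Most people would look up the 150 nm reference, and that is right here. Matching thickness can mislead when the block copolymer itself goes down in successive coats, because each surviving layer apparently orders before the boundary between them heals. Your first pass made a grafted random copolymer brush, which forms no domains and is also present under your references. All your block copolymer arrived in one coat. Expect the orientation of the 150 nm reference, leaving the brush out of the thickness, and confirm it with your routine imaging.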